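A bright ring around the nucleus is what microscopists hope to see from a fluorescent lamin, a building block of the nuclear lining. But a mutant that assembles badly can draw the same ring, because a fatty attachment keeps it on the membrane regardless.

Biochemists meet a similar puzzle in non-replicating HIV particles. When only lightly permeabilized, these make DNA without a supplement of IP6, the core stabilizer they otherwise need. Remnants of their envelope possibly provide the stability.

In each case, success says little about the component under test if another can carry its load.

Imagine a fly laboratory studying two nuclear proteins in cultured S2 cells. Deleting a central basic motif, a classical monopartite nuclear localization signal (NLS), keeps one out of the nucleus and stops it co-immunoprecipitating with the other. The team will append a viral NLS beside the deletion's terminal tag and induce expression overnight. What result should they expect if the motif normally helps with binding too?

One might predict a nuclear protein with no partner attached. Yet the construct now contains a near equivalent of the missing piece. Like the lamin's anchor or the suspected envelope remnants, the viral signal could carry the load, possibly by offering the partner another basic surface. The band may thus return whether or not the motif normally helps binding, inviting a false verdict of "import only". Nobody knows how often this happens, as the evidence rests on a single pair.

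A rescue would leave the binding role unresolved, and the signal's remote position is no protection. Simply omitting it would strand the protein outside the nucleus, so the team should edit the intact motif instead. Importin tolerates changes best at the third of its four core residues. They should try alanine and a milder substitution there, without an added NLS, and verify localization. Compared with wild type and the deletion, a nuclear mutant that loses its partner would reveal a role beyond import. One that keeps it would not exclude such a role.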